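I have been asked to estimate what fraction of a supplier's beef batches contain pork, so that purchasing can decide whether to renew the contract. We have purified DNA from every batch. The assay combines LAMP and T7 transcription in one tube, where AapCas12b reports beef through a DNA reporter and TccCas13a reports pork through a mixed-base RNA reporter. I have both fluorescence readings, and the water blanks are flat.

Before counting anything, I need to run abundant pure beef target through the complete mixture. Activated AapCas12b can cut mixed-base RNA reporters, so beef could read as pork. Blanks never activate it. Labs differ on whether this happens, so my test decides. If the pork channel stays at baseline, I keep the assay. If it rises, I will retest the batches using HheCas13a with poly(U), which AapCas12b spares, after screening primers and guides to verify a usable one-pot signal. TccCas13a could then serve only as an internal control.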